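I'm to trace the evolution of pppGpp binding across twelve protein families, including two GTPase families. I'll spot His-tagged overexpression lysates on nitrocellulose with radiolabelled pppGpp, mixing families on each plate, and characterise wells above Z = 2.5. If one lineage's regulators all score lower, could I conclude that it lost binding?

Those negatives would rest on one threshold, with no second examination. Thresholds suited to conspicuous positives lose the quiet ones. Fly geneticists who demand a visible deletion by PCR can likewise discard mutants that lack the protein entirely.

My quiet cases would be selective binders. Host GTP-binding proteins capture probe, and overexpressed ones probably widen the plate's spread, lowering everyone else's Z. I could report an evolutionary loss that never happened.

Unlabelled GTP can uncover binders as well as classify them, though evidence for the gain is thin. I'll screen every lysate with and without 100 µM GTP, score each plate and condition separately, and advance anything above 2.5 in either. Before claiming a loss, I'll run binding curves on that lineage's purified proteins.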